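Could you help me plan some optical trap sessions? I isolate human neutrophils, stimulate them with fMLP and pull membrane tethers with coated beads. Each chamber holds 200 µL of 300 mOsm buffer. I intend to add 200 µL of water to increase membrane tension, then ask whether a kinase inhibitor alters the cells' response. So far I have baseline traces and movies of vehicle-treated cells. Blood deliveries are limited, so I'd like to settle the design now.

Spend your first delivery finding a dilution that measurably increases tether force. Swelling alone is poor evidence, because cells can counteract moderate shocks. Stimulated HL-60 cells can maintain force and polarity at half their normal osmolarity, whereas quarter strength roughly doubles tension and abolishes polarity. Your planned addition could leave the inhibitor with no response to block. Support for this pattern is limited and varies among labs, so locate the threshold in your own neutrophils.

1. **Set up a dose series.** For volume V, going from osmolarity C₀ to C takes V(C₀/C − 1) of water. Adding 200, 400 or 600 µL gives you 150, 100 or 75 mOsm. Maintain the fMLP and drug concentrations.
2. **Watch the cells.** Fronts that keep advancing suggest that the shock is still being absorbed.
3. **Take paired readings.** Attach a concanavalin A-coated bead, draw a tether about 10 µm and hold it still. Read the force relative to the untethered baseline. Repeat on that cell about five minutes after dilution. Check that your trap remains linear beyond 60 pN.
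4. **Filter the traces.** Multiple breakage steps indicate multiple tethers, and lifetimes above 15 seconds allow actin to grow inside. Omit both.
5. **Convert force F to apparent tension.** Use T = F²/(8π²B), treating bending rigidity B as constant at about 2.7 × 10⁻¹⁹ J.
6. **Fix the working dose.** Take the weakest shock that repeatedly increases force in individual cells.

For supporting evidence, look for WAVE2 leaving the membrane and increased phospho-Akt S473 in vehicle controls. Measure inhibitor and vehicle groups at baseline too, since a severe shock can mask an initial difference. Finally, reproduce your key downstream result at normal osmolarity by stretching the substrate radially by 40%, alongside cells seeded on an already stretched one. This helps separate tension from the other consequences of dilution.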